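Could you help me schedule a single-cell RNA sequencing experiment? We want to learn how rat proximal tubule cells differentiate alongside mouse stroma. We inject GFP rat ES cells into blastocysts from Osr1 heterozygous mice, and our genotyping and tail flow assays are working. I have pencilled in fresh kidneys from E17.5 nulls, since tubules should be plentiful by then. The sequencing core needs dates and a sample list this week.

Harvest at E13.5 and book the sequencing for five to seven days later, using cultured kidneys. An E17.5 harvest is likely to leave you nothing to load. Nulls make kidneys only from about 30–40% rat contribution in the tail upward, and embryos in that range are lost by around E14.5.

On dissection day, note which embryos are alive, count their kidneys, genotype the hosts and measure the GFP fraction of each tail. Plot the counts against those fractions to see where rescue starts with your line, as the quoted range has limited support. Do this in a pilot, and use the yield of rescued nulls to decide how many transfers you need.

Place the kidneys on filters in DMEM with 10% serum, alongside kidneys from non-null chimeras. Stain spare explants for WT1, PAX2 and LTL before committing to libraries. Also confirm by species-specific RT-qPCR, normalised to mouse Gapdh, that rescued kidneys have little mouse Six2 or Ret. Mouse Foxd1 should remain, reflecting the host stroma you want to study.

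Describe the resulting data as differentiation in culture. They will not establish renal function.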